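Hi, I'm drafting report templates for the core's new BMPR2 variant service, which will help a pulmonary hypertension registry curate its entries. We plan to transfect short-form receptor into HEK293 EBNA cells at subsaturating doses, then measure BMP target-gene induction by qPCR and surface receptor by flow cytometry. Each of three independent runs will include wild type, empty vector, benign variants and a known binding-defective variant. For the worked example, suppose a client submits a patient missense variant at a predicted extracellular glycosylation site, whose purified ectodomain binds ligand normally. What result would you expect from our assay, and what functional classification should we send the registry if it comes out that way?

An ectodomain that can be purified and binds ligand normally is probably folded, and a predicted glycosylation site may be unoccupied or dispensable. The variant could still impair trafficking of the membrane-bound receptor, but flow cytometry should catch that. My best guess is therefore surface expression and target-gene induction close to wild type.

How much would that result tell me? Excess receptor could hide a partial defect, but subsaturating doses limit that risk. Endogenous receptors contribute to signaling, but the empty vector and binding-defective controls show whether there is a usable window above them. With benign comparators and three runs, I would believe that this construct works normally in these cells.

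The registry, though, will apply my label to the patient's allele. BMPR2 disease commonly arises through haploinsufficiency, and a substitution annotated as missense can also create a splice site or disrupt an exonic enhancer. The patient might then make little of the protein I tested, while my intronless construct would produce it perfectly in every run. Only a minority of missense variants behave that way, but nothing here excludes it.

There is also a gap specific to this variant. Any dependence on a glycan may vary with cell type, ligand and receptor partners, and short-form receptor in HEK293 cells is some distance from full-length receptor responding to BMP9 or BMP10 with ALK1 and endoglin in pulmonary endothelium. My one damaging control shows that I can detect failed binding, the very mechanism already excluded here. An unqualified "functionally normal" thus carries a real risk of getting a causal variant downgraded and relatives released from surveillance.

I would write the worked example with wild-type-like results and report: "No defect detected in surface expression or signaling of short-form cDNA in HEK293 EBNA cells. Splicing and endothelial function not assessed. Functional effect of the allele indeterminate; this result does not justify benign reclassification." The template should recommend splicing analysis, ideally on patient RNA, as the next step.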